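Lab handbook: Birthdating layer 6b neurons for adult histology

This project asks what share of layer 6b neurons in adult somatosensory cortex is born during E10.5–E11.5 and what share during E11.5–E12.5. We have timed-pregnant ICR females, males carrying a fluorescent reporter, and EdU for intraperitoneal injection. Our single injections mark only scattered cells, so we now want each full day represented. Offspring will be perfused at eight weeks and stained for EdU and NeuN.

Set the schedule by what the litter can survive, and measure coverage afterward. Injecting every three or four hours on both days should catch nearly every S phase, but it can leave you with no adults from the later day.

1. Mate ICR females to reporter males. Bringing the transgene through the sire lets you keep robust mothers.
2. Assign each dam to one 24-hour window. Tolerance appears to change with embryonic stage, so success on one day does not clear a schedule for the next.
3. **For E11.5–E12.5, give only four injections of 15 mg/kg, six hours apart (60 mg/kg total).** With noon on the plug day as E0.5, inject at noon on E11.5, 18:00, midnight, and 06:00. Four-hour spacing at this stage can cost almost every pup through stillbirth or abandonment.
4. For E10.5–E11.5, you may give six injections of 15 mg/kg, four hours apart (90 mg/kg total). Breed enough to absorb roughly 40% pup loss.
5. Follow pilot litters through delivery and nursing, recording stillbirths and abandonment. The four-injection schedule yields viable pups, but its survival rate is not established. If losses are heavy, inject fewer times at wider intervals. Smaller doses at the same frequency are untested, since handling stress may contribute alongside EdU toxicity.
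6. Compare labeled subplate density at birth with a single-injection control to confirm the benefit. Expect about fivefold with four injections and sixfold with the earlier six.
7. At eight weeks, count the 50 µm band above the white matter. Coverage is the number of EdU and NeuN double-positive cells divided by all NeuN-positive cells. Sample several rostrocaudal levels, because one region can misrepresent the cortex.

Two fractions summing to about 100% suggest few missed cells but do not prove saturation, because progenitors pass on label and windows can overlap. Pilot again whenever the strain, stage, or analog changes.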